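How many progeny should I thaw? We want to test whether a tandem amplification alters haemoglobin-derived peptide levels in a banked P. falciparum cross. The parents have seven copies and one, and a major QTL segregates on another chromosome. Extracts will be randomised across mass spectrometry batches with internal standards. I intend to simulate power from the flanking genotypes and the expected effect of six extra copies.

Best answer: Batch drift would be most people's first concern, but randomisation and standards cover it. The weaker assumption is that a repeat is inherited as faithfully as the markers around it. Arrays can change length while those markers stay put, and any shrinkage dilutes the effect that the markers report.

Your simulation awards six extra copies to every carrier, so it may promise power you won't have. With a linear effect, the fraction retained, f, is the difference in mean copies between progeny haplotype classes divided by the parental difference. Sample size grows roughly as 1/f². Were your classes to average four and one, you would need about four times as many clones.

Your own f has to be measured, so estimate it before fixing the number, using read depth across the repeat relative to single-copy flanks. Then budget for a fresh count from every culture you extract. Choose clones covering all available combinations of copy number and major-QTL allele, and base both the simulation and the final test on measured copies within each allele.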